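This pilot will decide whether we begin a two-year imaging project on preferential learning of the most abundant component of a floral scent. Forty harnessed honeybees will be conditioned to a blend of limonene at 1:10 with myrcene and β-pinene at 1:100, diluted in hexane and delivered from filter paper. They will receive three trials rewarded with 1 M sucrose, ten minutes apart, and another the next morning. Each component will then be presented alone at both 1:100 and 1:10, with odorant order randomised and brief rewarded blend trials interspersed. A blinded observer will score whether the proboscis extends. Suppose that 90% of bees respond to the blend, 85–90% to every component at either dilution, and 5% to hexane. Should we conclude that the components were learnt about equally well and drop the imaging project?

Equal response rates look like equal learning, so let us ask what else could produce them. Bees aroused by sucrose might extend to any puff of air, but the 5% response to hexane rules that out. Limonene might not really dominate the vapour, but these three monoterpenes have broadly similar volatilities, so a tenfold excess in solution should leave it well ahead. Test order is randomised and the observer is blinded, so neither is a likely explanation.

Now we look at where the numbers sit. The trained blend gets 90%, which is probably about all the bees that will respond to anything, and every component gets 85 to 90%. With forty bees, that whole range is two animals. Even a tenfold change in concentration makes no visible difference. This is what we would expect from a saturated measure. Extension tells us that a memory has crossed the response threshold, but not by how much, so a moderately learnt odour and a strongly learnt one can both score yes. Four spaced rewards, topped up during testing, could well lift all three over that threshold.

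Hexane also leaves one question open. It shows that the bees need an odour, but not that they learnt each particular one. Bees that mainly learnt limonene might generalise to the other monoterpenes. So equal learning and a strong limonene preference could both give us these results, and adding bees at the same ceiling would not separate them. That does not show that a preference exists, only that we have not yet given one much chance to appear.

We should therefore neither conclude that learning was equal nor drop the project, and I am confident of that, while the preference itself remains open. We should repeat the pilot with unrewarded tests, taking all three components down a matched dilution series until responses fall well below the ceiling. We should include a monoterpene absent from the blend to gauge generalisation. If limonene then holds a clear advantage, we begin imaging, and if the components stay together in that sensitive range while exceeding the novel odour, we have grounds to stop.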